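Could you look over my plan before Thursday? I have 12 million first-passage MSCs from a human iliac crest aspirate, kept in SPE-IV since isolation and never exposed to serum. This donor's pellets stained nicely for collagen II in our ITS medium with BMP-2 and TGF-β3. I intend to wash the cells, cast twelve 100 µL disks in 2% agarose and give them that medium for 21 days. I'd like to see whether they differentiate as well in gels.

Switching completely to pellet medium is the usual move, but it can leave serum-free-expanded marrow MSCs dead in agarose by about day 10. Good pellets don't predict survival there, and a chondrocyte gel would also give false reassurance.

I would mix 2.5 mL of SPE-IV into every 50 mL of finished induction medium, keeping the other ingredients at their usual final concentrations. Use this 5% mixture at every feed through day 21. It supports survival and still lets the cells differentiate. Nobody knows which ingredient helps, so don't simply swap in ITS+.

Cast at 9 million cells/mL. Replace the medium daily for three days and every two to four days afterward.

Since only one laboratory's staining supports this dose, leave three disks unsupplemented. On day 10, compare them with three supplemented disks by live/dead staining, without digesting them.

Release the remaining six with agarase on day 21 and measure intracellular procollagen IIB in live-gated cells by flow cytometry. Matrix staining could still be negative then, even after successful differentiation.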